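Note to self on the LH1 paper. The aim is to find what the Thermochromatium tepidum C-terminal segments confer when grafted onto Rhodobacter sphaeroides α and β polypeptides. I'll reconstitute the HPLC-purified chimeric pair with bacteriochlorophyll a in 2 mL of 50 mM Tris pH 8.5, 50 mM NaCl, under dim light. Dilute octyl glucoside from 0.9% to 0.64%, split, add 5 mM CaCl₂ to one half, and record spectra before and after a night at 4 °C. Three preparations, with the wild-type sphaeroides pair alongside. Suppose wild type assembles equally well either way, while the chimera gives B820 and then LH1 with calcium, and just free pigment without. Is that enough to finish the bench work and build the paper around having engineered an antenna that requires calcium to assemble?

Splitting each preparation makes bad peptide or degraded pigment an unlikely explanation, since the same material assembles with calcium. A requirement, however, is a claim about the half that failed. Its spectrum would look the same whether assembly was impossible or merely below detection. A modest benefit from calcium could therefore appear absolute if something common to both halves depressed the yield. Three identical preparations would reproduce that appearance, so the claim needs testing under the conditions most favorable to calcium-free assembly.

Logic alone does not identify those conditions, and this buffer looks unremarkable. It is an empirical matter, established for very few constructs, that engineered LH1 polypeptides can be unusually sensitive to salt. Weak calcium-free assembly at an ionic strength near 0.02 M can vanish near 0.06 M, while some assembly persists with calcium. Wild type tolerates such buffers and gives no warning. Here Tris supplies about 0.015 M and NaCl another 0.050 M, which places the experiment in the troublesome range.

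The bench work should continue with the same reconstitution in 50 mM Tris pH 8.5 without NaCl, avoiding back-titration. Compare no addition with 5 mM CaCl₂, alongside 15 mM NaCl as an ionic strength match, and measure B820 and LH1 relative to free pigment. Any calcium-free complex makes this a paper about enhanced assembly. Continued absence supports dependence only under the conditions tested.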